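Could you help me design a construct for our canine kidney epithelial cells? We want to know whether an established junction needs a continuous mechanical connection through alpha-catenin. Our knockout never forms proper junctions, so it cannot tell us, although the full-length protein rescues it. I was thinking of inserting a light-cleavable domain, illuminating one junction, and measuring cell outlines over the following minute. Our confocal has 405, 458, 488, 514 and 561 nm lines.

Your one-minute window decides the design. Cleavable domains such as PhoCl and PhoCl2c cannot be counted on to come apart that quickly, even under tension, and strong violet light can itself make cells retract.

I would join two halves of alpha-catenin through AsLOV2 and Zdk2. In darkness, that bond lasts about three minutes on average at 11 pN, yet dim blue light opens it.

1. Pick an insertion-tolerant site between the cadherin-facing and actin-binding ends. Build N-terminal half–mCherry–AsLOV2 and Zdk2–YPet–C-terminal half.
2. Use AsLOV2 V416L. Its slow rebinding keeps links from closing again between pulses.
3. Verify that both chains together, but neither alone, rescue your knockout in the dark.
4. Record at 514 and 561 nm. Leave 488 nm off, since it triggers release.
5. Pulse one junction repeatedly at 458 nm, beginning around 3 mW/cm² with four scan iterations, and watch for the colors to separate.
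6. Treat a light-insensitive AsLOV2 version identically. Its junctions should stay put.

Experience is limited to talin and desmoplakin, so take the rescue test seriously. Sustained loads near 20 pN may overwhelm the pair.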